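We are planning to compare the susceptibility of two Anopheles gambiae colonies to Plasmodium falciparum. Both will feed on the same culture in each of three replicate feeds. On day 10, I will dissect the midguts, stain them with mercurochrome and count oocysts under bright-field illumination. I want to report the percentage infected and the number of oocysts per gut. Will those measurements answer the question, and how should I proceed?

Yes, they will. Infected guts can look falsely empty when invading ookinetes are sought with antibody 32F71 in paraformaldehyde-fixed sheets, but you are viewing mature oocysts without any antibody. That failure cannot affect your counts, so you need no serial sections or antibody validation.

Keep only fed females, code the samples and examine each whole gut. Calculate prevalence as guts with oocysts divided by guts examined, and compare oocyst numbers between colonies while accounting for the feed. Describe any difference as susceptibility to oocyst infection, and proceed with your bright-field plan.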